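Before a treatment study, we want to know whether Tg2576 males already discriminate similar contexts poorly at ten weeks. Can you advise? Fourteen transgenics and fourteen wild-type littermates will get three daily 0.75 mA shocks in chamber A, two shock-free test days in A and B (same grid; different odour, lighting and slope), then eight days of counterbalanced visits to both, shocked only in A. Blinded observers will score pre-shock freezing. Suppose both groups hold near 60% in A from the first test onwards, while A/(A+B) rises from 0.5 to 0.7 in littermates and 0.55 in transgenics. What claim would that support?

I'll turn the ratios back into freezing first. With A at 60%, a ratio of 0.7 puts littermates at about 26% in B, while 0.55 leaves transgenics at about 49%. The whole difference therefore lies in the safe chamber.

Could that just be poor fear learning or retention? I would then expect less freezing in A, especially on the shock-free tests, before further shocks could top up the memory. Instead, the groups match throughout. A ceiling could conceal a small difference, but 60% leaves room to move, and a weak fear memory would hardly explain extra freezing in B. I don't think this accounts for the gap.

I also wonder about vision, since the usual mixed Tg2576 background can carry retinal degeneration. But that allele segregates independently of the transgene, and odour and slope provide nonvisual cues. It would take a marked chance imbalance between the groups to produce this result, which is unlikely and easily checked by genotyping if the colony carries it.

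I would claim that ten-week-old Tg2576 males are impaired at learning to discriminate similar contexts, with contextual fear acquisition and retention apparently intact. Both groups initially generalize, but transgenics keep freezing in the safe context as littermates learn to stop. That is consistent with impaired pattern separation, although behaviour alone doesn't establish a dentate gyrus mechanism. It is a reasonable endpoint for your treatment study, where rescue should appear as falling freezing in B with A maintained.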